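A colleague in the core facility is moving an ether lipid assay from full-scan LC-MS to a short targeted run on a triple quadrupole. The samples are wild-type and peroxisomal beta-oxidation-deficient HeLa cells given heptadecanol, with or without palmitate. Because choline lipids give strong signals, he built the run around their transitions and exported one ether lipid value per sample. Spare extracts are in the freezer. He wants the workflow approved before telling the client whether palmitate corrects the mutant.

The run needs an ether PE measurement before it can answer that question. Palmitate restores ether PE labeling almost fully in such mutants but leaves ether PC unchanged, so a choline-only panel would miss the rescue. It also markedly lowers wild-type ether PC labeling, which could make the mutant look closer to normal without its signal rising. Merging PE into the exported value would still dilute the fold recovery and depress the reference.

I recommend the following procedure.

1. Confirm that the cells had 40 µM heptadecanol for 24 hours, with a matched vehicle control for each genotype and palmitate condition.
2. Rerun the extracts with transitions for PE(O-39:7), PC(O-37:4) and the standards PE(14:0/14:0) and PC(14:0/14:0). Prepare new samples if either standard was omitted.
3. Verify that both markers are abundant and increase with labeling time. Otherwise, pick from O-37:4, O-37:5, O-39:6 and O-39:7. Exclude odd-chain diacyl lipids, which form without peroxisomes, and check that the chromatography resolves species of the same nominal mass.
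4. Convert each peak to (marker area / class standard area) × standard amount / mg protein. Use arbitrary units, since response differs among species.
5. Subtract the corresponding value without heptadecanol, and export PE and PC separately.
6. Base the verdict on how far palmitate raises the mutant's own PE marker. Show that level beside both untreated and supplemented wild type, with PC as a secondary result.
7. Monitor a few more labeled ether PE species, which should follow the marker, and include AGPS or PEX1 knockout cells, which should show almost no synthesis.
8. Monitor palmitoyl diacyl PC. If it climbs while other PC species drop, consider a change in PC composition before reporting inhibition.

The cause of the class difference is unsettled, and it is documented only in HeLa cells at one dose and time. Both classes should stay in the panel for future clients.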